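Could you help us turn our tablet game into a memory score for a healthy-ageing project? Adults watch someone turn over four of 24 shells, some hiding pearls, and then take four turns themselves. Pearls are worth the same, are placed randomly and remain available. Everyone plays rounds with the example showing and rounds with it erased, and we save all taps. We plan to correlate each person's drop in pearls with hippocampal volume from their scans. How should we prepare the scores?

Find out how each person played before bringing in the scans. Erasing an example can lead a minority of adults to duplicate it, empty shells too, despite practising and understanding the instructions. Your score could rank them as the most forgetful when they recalled every position.

First, check that both round types span zero to four demonstrated pearls equally.

Second, drop four-pearl examples and find each person's proportion of exact duplicates in each round type. Label those at or above one half as copiers, and see whether moving that line matters. Do likewise for complete avoidance, dropping zero-pearl examples instead.

Third, count neglected pearls (M) and repeated empties (F). Expected loss is (1−p)M + pF, where p is an unturned shell's chance of holding a pearl. Show the drop between round types, and its correlation with volume, with and without copiers. These comparisons are descriptive, but a correlation that depends on copiers may reflect strategy.

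Copiers could still have forgotten outcomes, so test outcome and position recall separately and ask what they were aiming for before calling this a memory score.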